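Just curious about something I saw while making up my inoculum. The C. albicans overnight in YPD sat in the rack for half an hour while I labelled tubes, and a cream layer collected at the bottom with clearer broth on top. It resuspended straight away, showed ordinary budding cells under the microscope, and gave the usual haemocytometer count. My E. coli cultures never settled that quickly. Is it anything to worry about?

No, that's completely normal. C. albicans cells are about 5 µm across, with dozens of times the volume of E. coli, and settling speed rises with the square of the diameter. A dense overnight can therefore form a cream layer in half an hour, while E. coli stays suspended for many hours. Easy resuspension, ordinary budding cells and your usual count all say the culture is fine to use.

Just vortex immediately before counting, diluting or sampling, and swirl the inoculum every few tubes as you dispense it, so the first and last get the same number of cells.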